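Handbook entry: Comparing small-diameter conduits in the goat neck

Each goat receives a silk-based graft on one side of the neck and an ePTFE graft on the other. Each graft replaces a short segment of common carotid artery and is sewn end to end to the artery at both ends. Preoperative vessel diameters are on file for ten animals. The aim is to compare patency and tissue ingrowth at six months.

1. **Keep the paired design.** Each goat serves as its own control, which reduces both variation and animal use. Operating on both sides threatens venous drainage when grafts empty into the jugulars, because both veins can narrow within weeks and cause brain edema. These grafts join artery to artery, so neither jugular carries an anastomosis and that reason for using one side is absent.

2. **Randomize which side receives silk.** Five left and five right will keep side from biasing the comparison.

3. **Follow the normal ultrasound and care schedule.** Examine flow and both anastomoses of each graft, since arterial grafts can still clot or narrow. Retain the neurological checks that follow any carotid surgery.

4. **Analyze the outcomes as pairs, accounting for every implant.** Omitting early failures would overstate patency.

5. **Collect the grafts for histology as planned.** Sections will show ingrowth and explain any occlusion. Findings on the jugular hazard vary among labs even for shunts, so check it in a pilot if a later protocol adds venous anastomoses.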